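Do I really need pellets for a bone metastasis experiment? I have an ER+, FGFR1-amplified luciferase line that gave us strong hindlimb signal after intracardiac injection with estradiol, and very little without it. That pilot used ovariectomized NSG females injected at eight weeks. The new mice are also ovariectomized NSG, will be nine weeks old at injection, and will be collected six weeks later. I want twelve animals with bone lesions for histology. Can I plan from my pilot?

Keep the estradiol, and size the cohort from your supplemented pilot group. Use N = 12/(s × p), where s is the fraction surviving to collection and p is the fraction of survivors with bone lesions. If both were 0.9, for example, you would inject 15. That yields twelve on average, so add a few if twelve is a firm minimum.

The thing to check before reusing such rates is host age. In females older than a year, a line like yours can spread through the body and brain with no supplement, even with the ovaries removed. A young pilot would then badly understate the disease in unsupplemented animals. Your mice go in at nine weeks and finish at fifteen, with the same strain and surgery as the pilot, so your numbers apply and you need no additional age groups.

Use the same pellet dose, image weekly against tumor-free background, and keep your usual humane endpoints, including checks for lameness, neurological signs and urinary problems. Confirm the bone lesions ex vivo.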